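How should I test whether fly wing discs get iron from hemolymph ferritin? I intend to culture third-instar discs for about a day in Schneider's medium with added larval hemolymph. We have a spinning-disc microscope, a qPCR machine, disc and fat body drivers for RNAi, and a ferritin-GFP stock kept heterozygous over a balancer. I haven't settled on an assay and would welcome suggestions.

Best answer: Your tagged stock invites you to follow the packaging when you care about what is inside. That gets less reliable as the package grows, because fewer labels accompany each dose of contents. An exposed label can also get between the package and its receptor.

Divide tags per carrier by iron atoms per carrier. Tagged fly transferrin comes to about 1:1. Your heterozygotes make mixed ferritin cages, probably with a few GFPs around as many as 4,500 atoms, so think 1:1,000. You could see nothing and abandon a correct idea. The prothoracic gland appears to get iron from ferritin, yet can be negative for ferritin-GFP by both microscopy and blotting. Nobody has established whether scarce label or blocked binding is responsible, and antibody amplification would help only with the former. Discs may differ, but I wouldn't trust a negative.

Ask whether the hemolymph can cure a shortage instead. You need discs that are short of usable iron with their vesicle traffic intact. AGBE knockdown achieves that in the gland, raising Alas transcript, so try it with your disc driver and confirm both properties. Co-cultured fat body, which supplies transferrin, is a sensible positive control to try.

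Then measure Alas after a day with hemolymph from iron-supplemented or chelator-fed larvae, against medium alone. Add a ferric ammonium citrate group, and one with hemolymph from iron-fed donors with a verified transferrin-1 knockdown. Ferritin becomes a good candidate if Alas drops only with iron-fed donors, still drops without transferrin, and stays high with free iron.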